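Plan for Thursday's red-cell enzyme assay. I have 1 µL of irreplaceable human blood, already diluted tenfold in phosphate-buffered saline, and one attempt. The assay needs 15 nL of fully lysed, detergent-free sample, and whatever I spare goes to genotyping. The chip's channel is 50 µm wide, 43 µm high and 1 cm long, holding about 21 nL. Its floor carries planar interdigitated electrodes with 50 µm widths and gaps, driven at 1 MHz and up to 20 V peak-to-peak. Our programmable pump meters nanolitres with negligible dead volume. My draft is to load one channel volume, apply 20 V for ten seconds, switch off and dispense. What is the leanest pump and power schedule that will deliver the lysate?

The sample enters as intact cells in a conductive buffer. At 20 V peak-to-peak, the field across a gap is roughly 2 kV/cm, inducing around a volt across a red-cell membrane, so lysis is plausible. The field weakens towards the ceiling and over electrode centres, however, and negative dielectrophoresis in saline pushes cells towards those refuges. A stationary cell could survive there, whereas a moving cell crosses up to a hundred gaps.

Suppose the hold nevertheless lyses everything. The lysate must still be displaced, and the pump does this by pushing untreated blood in behind it. Laminar flow in a nearly square channel runs about twice as fast at the centre as on average. Intact cells can therefore reach the outlet after only about 10 nL has been dispensed, contaminating the last third of the aliquot. Negligible dead volume does not prevent this, and neither does slower pumping with the power off. Chasing with saline would dilute the lysate instead.

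The field must therefore stay on during delivery. At 1 nL/s, mean residence is 21 seconds, and even the fastest cells receive the intended ten seconds. Powering the fill gives the leading portion its exposure too, so no hold or discard is needed. Filling and delivery together consume 36 nL.

Electrolysis should be slight at 1 MHz, and settling is largely harmless within the channel because it brings cells nearer the electrodes. Heating matters more, since roughly 0.2 W could warm an uncooled chip enough to damage the enzyme.

Mount the chip on a cooled metal block. Switch on 20 V peak-to-peak before filling the empty channel, pump 36 nL continuously at 1 nL/s, and collect the first 15 nL that emerges. Stop the pump and remove the aliquot before switching off. About 964 nL remains for genotyping. This should prevent untreated cells breaking through, although complete lysis is likely rather than proven.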